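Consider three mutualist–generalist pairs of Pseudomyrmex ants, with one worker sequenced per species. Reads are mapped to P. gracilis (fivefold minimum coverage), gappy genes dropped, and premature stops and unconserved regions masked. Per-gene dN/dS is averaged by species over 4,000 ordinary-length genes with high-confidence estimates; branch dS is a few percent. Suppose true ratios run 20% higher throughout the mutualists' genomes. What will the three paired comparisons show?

From the standpoint of a gene in one of these workers, the state of interest is a record of substitutions accumulated over many generations. Collection, storage and extraction may fragment the DNA, but they do not appreciably rewrite that record. The meaningful hazards come when its reads are aligned and its substitutions counted.

A gene that happened to acquire almost no synonymous changes could receive an enormous ratio and distort its species' mean. Here, however, an ordinary gene has roughly 300–400 synonymous sites, so a branch dS of 3% gives about ten synonymous changes. Near-zero denominators will be uncommon, and the confidence requirement should remove the worst. With an illustrative mean ratio of 0.15, the 4,000 genes sum to 600, and a 20% increase adds 120. Matching that would take about a dozen genes with ratios of ten, concentrated in one species, which is unlikely after filtering and masking. Noisy denominators also inflate ratios slightly, but this largely cancels between branches of broadly similar length.

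The gene's reads must also find their place on the P. gracilis reference. The most divergent stretches may fail to map or be masked, leaving a more conserved sample. That lowers absolute ratios, but a genome-wide proportional increase remains present in the retained sequence. Occasional miscalls at low coverage would have to be frequent and concentrated in the generalists to erase it, given divergence of a few percent.

All three comparisons should therefore show a higher mean dN/dS in the mutualist, by roughly 20%, with some variation between pairs and perhaps slight attenuation. Sampling error across 4,000 genes should be only a few percent, so each difference should be clear. The evolutionary replication is still three pairs, and the increase alone would not distinguish relaxed constraint from more positive selection.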